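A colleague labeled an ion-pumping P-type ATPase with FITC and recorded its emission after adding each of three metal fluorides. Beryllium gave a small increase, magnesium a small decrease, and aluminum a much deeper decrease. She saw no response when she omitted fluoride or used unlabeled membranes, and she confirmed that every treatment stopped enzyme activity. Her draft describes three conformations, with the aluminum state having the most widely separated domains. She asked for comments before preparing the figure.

Remove the aluminum trace from the conformational argument, and compare the other two with phosphate-formed E2P. Aluminum fluoride can suppress FITC emission strongly and apparently nonspecifically. Since real domain movements shift the signal by only several percent, the depth of that drop cannot be read as distance.

Her controls could not have exposed this. Omitting fluoride removes the complex, and omitting the label removes what it quenches. Loss of activity establishes inhibition but leaves the cause of dimming open.

For the repeat, she should stir about 7 µg/mL labeled membranes at 37 °C in potassium-free buffer, pH 7.0, with 1 mM MgCl₂, using 495 nm excitation and 515 nm emission. Separate cuvettes should receive 5 mM MgCl₂ with 5 mM phosphate, 1 mM BeSO₄ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Each needs at least seven half-times, which means allowing about ten minutes for magnesium fluoride on the gastric pump.

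She should then calculate 100 × (plateau − baseline)/baseline from records corrected for dilution and drift. A beryllium rise matching the phosphate reference would fit actuator-domain shielding of the dye. A magnesium fall would fit the actuator and nucleotide domains parting. Neither establishes the position of the luminal gate. Half-times within about twofold of those for inhibition or phosphorylation would strengthen the assignment. Activity must be followed with p-nitrophenyl phosphate because the label blocks ATP binding.

The evidence for interference comes from the gastric enzyme, and its chemistry is unresolved. She should therefore expose free dye and denatured labeled membranes to each full mixture, tracking pH because fluorescein fades in acid. Aluminum belongs in the figure only if neither responds at a fully inhibitory concentration. Subtracting the free-dye response would wrongly assume that bound dye must behave identically. Meanwhile, structural methods or radiolabeled antagonist binding can address that state.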